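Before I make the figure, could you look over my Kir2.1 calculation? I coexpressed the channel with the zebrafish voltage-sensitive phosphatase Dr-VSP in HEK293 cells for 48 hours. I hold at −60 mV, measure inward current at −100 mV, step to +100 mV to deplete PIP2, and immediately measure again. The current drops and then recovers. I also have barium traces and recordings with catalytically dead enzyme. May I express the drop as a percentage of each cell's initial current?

Yes, you may. Initial currents become suspect with constitutively active enzymes such as Pseudojanin, which can suppress sensitive channels long before rapamycin recruits them. That does not happen in every laboratory, so users of those constructs should check uninduced current density against a dead-enzyme group. Your enzyme is Dr-VSP, which needs strong depolarisation. It is essentially off at the cells' resting potential and at both your holding and test voltages, so depletion begins with your step.

Subtract the barium-insensitive current from each measurement. Average several test pulses before the depolarisation, then take the first test pulse afterwards, using the same delay in every cell. Calculate percentage inhibition = 100 × (1 − after / before).

Treat the dead-enzyme recordings identically to reveal any effect of the voltage step itself. If you repeated the protocol within a cell, use runs that followed full recovery and average them into one value. Plot individual cells for both groups, with means and confidence intervals, and include a trace showing the recovery.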